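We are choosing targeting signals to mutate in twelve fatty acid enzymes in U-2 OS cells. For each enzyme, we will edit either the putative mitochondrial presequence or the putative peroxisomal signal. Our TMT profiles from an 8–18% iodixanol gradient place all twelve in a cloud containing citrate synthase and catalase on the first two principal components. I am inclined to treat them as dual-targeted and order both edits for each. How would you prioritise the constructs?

The usual reading takes a shared gradient cluster as a shared location, but catalase and citrate synthase occupy different organelles. Your plot has not resolved those organelles, so it cannot establish dual targeting.

Hold the order and inspect later components. Using full profiles, divide the mean Euclidean distance between the two marker sets by the mean distance within each. Ratios near one mean poor separation.

If separation is weak, use differential centrifugation, which can distinguish this pair clearly, probably because larger particles pellet much faster. Laboratories get mixed results, so check markers in a pilot. Lyse gently in isotonic, detergent-free sucrose, clear at 200 × g, and collect nine pellets at rising forces up to 120,000 × g, plus the supernatant. Quantify each replicate in one multiplex, normalise profiles to sum to one, and rescore.

Check the weaker pairs too: peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion. Endosomes can also follow peroxisomes. Merge unresolved classes, classify, and check cross-validated F1 scores. Then order one edit for each confident assignment, and image the remaining enzymes before choosing theirs.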